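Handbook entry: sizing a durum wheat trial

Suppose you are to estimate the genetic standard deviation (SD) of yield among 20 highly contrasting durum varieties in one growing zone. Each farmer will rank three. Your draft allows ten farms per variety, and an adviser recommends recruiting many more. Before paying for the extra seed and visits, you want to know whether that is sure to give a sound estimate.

Left as drafted, the trial risks a low estimate or no estimate. When genetic SD is about twice residual SD or larger, fitting means to ranks and then weighting them by precision tends to understate the spread, and at ten replicates fits can fail altogether.

Yes, more replication reduces this bias. That is established for simulated trials with your layout, one environment and a normally distributed trait. No single number of farms suffices for every spread, so find yours as follows.

1. **Write down a plausible range for the genetic-to-residual SD ratio.** Extend it well above any estimate from earlier rankings, because that figure may share the bias.

2. **Set replication from that range.** This is the decision that matters most. Use about 30 farms per variety below two, or 200 farms in all. Above two, go higher and be prepared for over 100 per variety, which means roughly 670 farms or more.

3. **Simulate each candidate design at least 30 times at each of several ratios.** A single run can look good or bad by chance.

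4. **Analyze every run as ranks and as unranked yields, on one scale.** The yields show whether the design would work with full information. Count failed fits too, since the real trial must produce an answer.

5. **Judge success by the SD recovered.** A correct order is no assurance, because wide gaps improve the order even as the means lose precision. The low weight given to habitual winners and losers is thought to drive the bias, but this exercise does not test that idea.

6. **Do not count on changing the ranking model.** Thurstonian and Plackett-Luce estimates both fall short once their scales are matched.

7. **Act on the comparison.** If both analyses miss, reconsider the design and analysis, because ranking is not the only trouble. If only ranks run low or often fail, add farms and repeat. Adopt the smallest design in which both recover the truth with few failures, and if it is unaffordable, weigh the harvest.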